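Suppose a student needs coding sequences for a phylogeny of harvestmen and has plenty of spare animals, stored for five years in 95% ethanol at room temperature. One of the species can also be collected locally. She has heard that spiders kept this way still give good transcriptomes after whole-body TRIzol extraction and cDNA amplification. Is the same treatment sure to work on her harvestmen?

No, though it is worth trying. Cobweb and huntsman spiders stored that way do yield sequenceable RNA, and their good extracts supply a few thousand shared single-copy genes. Harvestmen belong to another order and need their own check. Extraction destroys the animal, so she should retain vouchers and grind a few preserved spares of the local species alongside a fresh one. After TRIzol extraction, she should screen by capillary electrophoresis, sequence amplified cDNA from the good extracts, and compare complete conserved (BUSCO) genes and ortholog counts at equal depth. She should commit the collection only if the preserved animals approach the fresh one.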